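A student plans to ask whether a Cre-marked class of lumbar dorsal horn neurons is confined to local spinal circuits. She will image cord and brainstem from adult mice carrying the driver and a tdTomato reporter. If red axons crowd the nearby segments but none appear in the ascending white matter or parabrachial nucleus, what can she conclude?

A fluorescence image records only those axons that are both labeled and detected.

1. For any pathway, the visible amount is V = N × p, where N is the true amount and p is the fraction revealed.
2. A large local V does not fix p for an ascending pathway, so V = 0 there cannot establish N = 0. In cortex, a reporter can show one tract densely and nothing in another that a virus labels. Whether her spinal line behaves likewise has to be tested.
3. She therefore needs a second measurement. She should inject Cre-dependent GFP virus on one side of the lumbar cord, sample several segments with some large injections, and wait three to four weeks.
4. Since p need not match between tract and terminals, she should search both the white matter and its brain targets, bilaterally.
5. New axons count toward N only if they arise from her population. Green somata must be red, and an identically injected Cre-negative littermate must be blank. Otherwise she should repeat with a smaller dose.

She should accept ascending axons that pass step 5. If she finds none, she should write "not detected," giving the segments and injection sizes.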